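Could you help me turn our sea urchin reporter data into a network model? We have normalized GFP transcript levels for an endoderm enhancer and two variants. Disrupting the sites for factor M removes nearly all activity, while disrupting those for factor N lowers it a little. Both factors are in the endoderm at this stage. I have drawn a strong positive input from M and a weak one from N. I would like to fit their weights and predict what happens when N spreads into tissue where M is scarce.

Hold off on fitting, because that prediction depends on a sign your data cannot determine. M might work by preventing N from repressing. N's sites would then matter little in normal endoderm, and could even seem mildly positive. Where M is scarce, extra N would shut the enhancer down, although your model would predict an increase.

First, disrupt both site classes in one construct, even though the M variant is already almost silent. Measure all four reporters in the same embryo batches against the same reference.

Next, find the effect of removing N sites twice, once with M sites intact and once with them disrupted. Let that pair choose the model:

- If only the second is a clear increase, make N a repressor whose action M inhibits. M may additionally activate.
- If both are increases, use opposing positive and negative inputs.
- If activity never returns, keep M provisionally positive, remembering that it could oppose an untested repressor.

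Then fit the weights and check the prediction by misexpressing N with each reporter. Until the double is measured, leave both arrows unsigned.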